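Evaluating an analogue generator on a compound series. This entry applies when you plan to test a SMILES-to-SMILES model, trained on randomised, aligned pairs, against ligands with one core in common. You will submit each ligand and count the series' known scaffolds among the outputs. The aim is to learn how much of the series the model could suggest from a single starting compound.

Do not judge the model on canonical strings alone. With ANNalog and orexin-2 antagonists, heavy sampling returns roughly one scaffold in twenty from canonical inputs, one in five from core-first inputs, and almost one in four when the core is also forced.

1. Confirm the training format. Models trained only on canonical SMILES should keep canonical inputs, as unforced core-first strings can lose about a third of their beam-search recall.

2. Map a substructure query for the core onto every ligand, so that you know which atoms must lead.

3. Shuffle repeatedly with RDKit's RenumberAtoms and write with canonical=False. This supplies different strings for the same molecule.

4. Retain one string per ligand that starts with the core, as verified by _smilesAtomOutputOrder. Rooting alone can let a side chain interrupt the core. This rewriting delivers most of the gain.

5. Where decoding is accessible, enter the opening core tokens as already generated, because this lifts recall even with unchanged inputs. Ensure that they freeze nothing you want varied.

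6. Sample multinomially, which finds more from these inputs than beam search. A temperature of 1.2 and rejection of invalid partial strings are usable settings, though not proven optima.

7. Collect 5,000 outputs per input when affordable, since smaller runs recover less.

8. Compute recall as distinct known Bemis–Murcko scaffolds recovered divided by the number known, then average over inputs. Exclude the input's scaffold from both terms so that copying earns no credit.

9. With another model or a very different series, the gain needs checking. Compare recall and core retention on a few dozen ligands for canonical, randomised core-late, core-first and forced-core inputs at one budget. Stay with canonical if it wins. Equal core-late and core-first scores mean that randomising suffices for unforced work.

The lab's default is a core-first input, a forced core and generous sampling.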